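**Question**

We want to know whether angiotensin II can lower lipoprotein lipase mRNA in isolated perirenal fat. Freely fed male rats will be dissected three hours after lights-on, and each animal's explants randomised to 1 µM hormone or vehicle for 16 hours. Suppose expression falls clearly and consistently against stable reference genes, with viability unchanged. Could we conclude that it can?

**Best answer**

Tissue taken at one hour of the day brings that hour's physiology into culture, which can limit its later response. This fat is a known example. Even with fed donors, suppression appears after collection six hours into the light period but not at lights-on, probably because phospholipase C β4 levels differ. Your untested hour could therefore make a negative result misleading.

But you are supposing a clear fall, and asking only whether the hormone can cause one. Collection time may have reduced its size, but cannot have created a difference between randomised pieces taken together from the same rat.

So yes, draw that conclusion, with no need to repeat at another hour. Analyse the paired differences with the rat as the unit, and report suppression at the dose and conditions used.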